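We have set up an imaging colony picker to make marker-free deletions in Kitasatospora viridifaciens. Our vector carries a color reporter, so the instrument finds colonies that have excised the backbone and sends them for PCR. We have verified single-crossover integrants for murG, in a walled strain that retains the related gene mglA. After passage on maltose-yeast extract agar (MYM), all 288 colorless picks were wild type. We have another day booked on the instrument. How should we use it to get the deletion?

Move your integrants to high-sucrose L-phase medium (LPMA) before the excision passages, and pick only from LPMA. The second crossover is when murG disappears. On MYM, new mutants can fail to establish despite MglA, leaving only revertants however many colonies you pick.

Combine 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar. After autoclaving, supplement with 25 mM magnesium chloride and 5% horse serum. Check that the pins and color detection work on this soft agar.

Passage without vector selection at 30°C, giving colonies about a week, and use LPMA for the destination plates too. Test colorless picks for the deletion junction, then use sensitive internal PCR to exclude intact murG on any of their multiple chromosomes.

Only then transfer them to MYM, promptly, because extended osmotic stress can select wall-free growth. Expect normal hyphae and spores within about seven days.

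Recovery frequencies are unknown and the evidence is qualitative, so reserve some picks for the same integrants passaged on MYM.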